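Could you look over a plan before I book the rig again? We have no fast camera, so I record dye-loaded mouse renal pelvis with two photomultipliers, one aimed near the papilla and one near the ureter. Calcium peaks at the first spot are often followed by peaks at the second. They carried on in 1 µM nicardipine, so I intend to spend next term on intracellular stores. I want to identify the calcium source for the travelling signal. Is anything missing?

Most people would next confirm that nicardipine blocks the response to 60 mM KCl. That shows the drug is active, but depolarisation strengthens its block, so channels could still be opening during spontaneous activity.

Change the drug before changing your project. In this tissue, 1 µM isradipine can erase detectable waves that 1 µM nicardipine spares. Nicardipine may miss Cav1.3, a less sensitive L-type channel, while isradipine may also inhibit T-type channels. Neither explanation has been directly tested.

Give separate preparations nicardipine, isradipine, the selective T-type blocker TTA-A2, or time-matched vehicle. Go from 1 nM to 10 µM in tenfold steps, waiting ten minutes and recording five at each. Measure peak rate and height at both spots, and film the wall with an ordinary camera, since it can move while your traces look flat.

If both dihydropyridines suppress peaks below 1 µM, you have support for L-type dependence. If only isradipine does, call the signal isradipine-sensitive. A TTA-A2 effect implicates T-type channels without revealing what isradipine hit.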